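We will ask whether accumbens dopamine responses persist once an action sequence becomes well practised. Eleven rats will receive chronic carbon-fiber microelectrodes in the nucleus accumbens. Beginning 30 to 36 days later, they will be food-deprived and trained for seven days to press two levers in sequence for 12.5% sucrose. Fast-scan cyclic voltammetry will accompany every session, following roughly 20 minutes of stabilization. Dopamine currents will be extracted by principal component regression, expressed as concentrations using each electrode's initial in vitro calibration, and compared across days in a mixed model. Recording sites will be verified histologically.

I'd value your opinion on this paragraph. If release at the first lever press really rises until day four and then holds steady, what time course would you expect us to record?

Voltammetric current scales with dopamine concentration and electrode sensitivity, so a single calibration preserves the time course provided sensitivity stays steady across sessions. Fouling and tissue responses can reduce sensitivity after implantation, but these changes largely settle within the month allowed here. To erase a rise or manufacture a plateau, substantial new drift would have to occur across many electrodes in that one week, which is unlikely. A stable calibration error affects absolute concentrations but scales each rat's days equally.

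I would therefore expect the recorded response at the first press to rise through day four and remain approximately level through day seven. The design suits that comparison.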